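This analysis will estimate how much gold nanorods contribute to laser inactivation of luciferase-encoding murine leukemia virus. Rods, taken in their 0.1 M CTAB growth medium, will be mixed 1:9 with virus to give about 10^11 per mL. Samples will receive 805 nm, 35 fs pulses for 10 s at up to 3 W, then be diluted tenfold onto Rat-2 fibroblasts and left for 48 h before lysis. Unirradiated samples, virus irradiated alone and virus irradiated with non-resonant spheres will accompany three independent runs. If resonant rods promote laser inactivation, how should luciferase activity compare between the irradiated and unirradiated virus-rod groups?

Let's first work out what comes along with the rods. Mixing 0.1 M CTAB 1:9 with virus gives 10 mM, or about 0.36%. That is roughly ten times its critical micelle concentration in water, and further above it in salt solution. Murine leukemia virus depends on a lipid envelope, which this much cationic detergent should disrupt within seconds to minutes, with or without the laser.

Could anything soak it up? At 10^11 rods per mL and roughly 10^4 CTAB molecules per rod, the gold holds only about 2 µM. If the virus is in 10% serum, we have roughly 50 µM albumin, and even tens of binding sites per protein would take up only a millimolar or two. Most of the detergent remains available.

Now we dilute tenfold onto Rat-2 cells, which gives 1 mM CTAB for 48 h. Toxicity typically begins in the micromolar to tens of micromolar range, so we are roughly a hundredfold too high. Serum will bind some, but not enough to rescue the monolayer. Luciferase requires living cells to support entry, integration and expression over many hours, and these cells will die well before that. Toxicity from the gold or from laser breakdown products would be minor by comparison.

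Our unirradiated virus-rod control receives exactly the same detergent, so it has no signal left for the laser to reduce. Virus irradiated alone may still give a strong signal, tempting us to credit the rods for the difference.

We should therefore expect both virus-rod groups to read near background, with no meaningful difference, even if resonant rods really do promote inactivation. We need to exchange the CTAB for a coating such as thiol-PEG and wash the rods thoroughly, treating the spheres likewise. Once unirradiated rods and their final wash supernatant leave both cell viability and transduction intact, lower luciferase after irradiation, beyond the laser-only loss, would measure the rods' contribution.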